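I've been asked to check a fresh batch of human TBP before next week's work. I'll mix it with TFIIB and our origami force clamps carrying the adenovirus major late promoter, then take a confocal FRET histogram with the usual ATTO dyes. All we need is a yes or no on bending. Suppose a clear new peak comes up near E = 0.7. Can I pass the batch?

When would a new peak mislead me? Protein and origami together give extra density around 0.4–0.5 that the free duplex with protein lacks. That would matter if I were assigning a middle population or extracting precise bent fractions. But a distinct peak at 0.7 sits well above that region, whatever causes the density, and I'm only asking whether bending occurs. I don't need an additional duplex series or a special fit for that. I'll compare against the protein-free clamp as usual, read the high peak as bent promoter, and pass the batch.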